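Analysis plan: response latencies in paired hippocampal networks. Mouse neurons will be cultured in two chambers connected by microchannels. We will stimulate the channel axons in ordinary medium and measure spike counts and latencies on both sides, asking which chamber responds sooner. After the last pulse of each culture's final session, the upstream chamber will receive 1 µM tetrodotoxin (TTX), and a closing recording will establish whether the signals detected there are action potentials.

All evoked measures will be calculated from the recordings made before TTX is added, which under this schedule means every stimulation trial. Upstream TTX is a concern when it is present during channel stimulation, since it can remove most downstream responses without altering the downstream spontaneous rate. A drug applied after the last pulse cannot affect those data, so there is no reason to substitute glutamate antagonists. They would also make a poor test of signal identity, because neurons can still fire intrinsically under synaptic blockade.

For each chamber, we will calculate spikes per pulse and time to peak firing within 10–300 ms of the stimulus. Differences between chambers will be paired within each culture.

For the closing recording, we will omit the first 20 minutes after the addition and apply the same detection thresholds as before. Upstream signals that disappear will be accepted as action potentials, and any that persist will be examined as possible noise. The TTX confirmation will proceed as scheduled.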